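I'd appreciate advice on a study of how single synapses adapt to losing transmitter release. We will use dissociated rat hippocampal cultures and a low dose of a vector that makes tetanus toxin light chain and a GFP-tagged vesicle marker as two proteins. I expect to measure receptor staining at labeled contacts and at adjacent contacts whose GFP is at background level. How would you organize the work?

What catches my eye is that background-level GFP is your only evidence that a control contact releases transmitter. In these cultures, plenty of terminals have no intact VAMP2, the fusion protein cleaved by the toxin, and no detectable GFP either. Toxin acting where the marker is too dim to see is one untested explanation. Immaturity, weak staining and use of another VAMP isoform are others. Lowering your cutoff won't exclude these terminals, and any that are silent will make your groups look more alike.

I would divide each preparation into sister cultures and give one set the toxin vector and the other a marker-only version. Infect them on the same day, and image them at the same age. In both sets, measure receptors only at spines with a clear GFP-positive contact. Selecting labeled terminals on both sides also accounts for any preference of the virus for certain neurons.

You lose the within-dendrite comparison, and network activity may differ between dishes. The two designs haven't been evaluated against each other, but this one keeps toxin out of the controls, so make it your main comparison.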